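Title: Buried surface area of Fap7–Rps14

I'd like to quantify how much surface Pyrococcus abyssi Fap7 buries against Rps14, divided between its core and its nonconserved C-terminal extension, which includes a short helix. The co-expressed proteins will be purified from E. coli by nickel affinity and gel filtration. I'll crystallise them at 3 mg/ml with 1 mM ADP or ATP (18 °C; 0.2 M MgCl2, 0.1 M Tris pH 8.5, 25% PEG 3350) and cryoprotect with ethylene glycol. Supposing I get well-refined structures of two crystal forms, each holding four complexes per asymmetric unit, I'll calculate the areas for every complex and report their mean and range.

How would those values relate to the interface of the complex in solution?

They should be a good estimate of the interface in the nucleotide-bound complex in solution, including its division between the core and the extension.

The proteins assemble during co-expression and stay together through gel filtration, so the interface exists before crystallisation. Lattice contacts are generally much weaker than the interactions holding such a complex together and seldom remodel them.

The part most open to a packing effect is the C-terminal extension, since a short peripheral helix can be shifted by a neighbouring molecule. For that to mislead you, though, packing would have to impose a similar false position on eight copies in different environments across two lattices. That is unlikely, and a local distortion would instead appear as an outlier in the range you already plan to report. If the extension contacts Rps14 similarly throughout, you can treat its contribution as real.

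Calculate buried area as the solvent-accessible area of the two isolated partners minus that of the complex, using a 1.4 Å probe, and state whether you report the total, half of it, or the Fap7 side alone. For your core and extension split, sum the per-residue losses on Fap7, keeping residue boundaries and nucleotide treatment consistent and noting any unmodelled residues.

The mean is your estimate for the solution interface. The range describes variation among the crystallographic copies, and is not a measure of the full extent of motion in solution.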